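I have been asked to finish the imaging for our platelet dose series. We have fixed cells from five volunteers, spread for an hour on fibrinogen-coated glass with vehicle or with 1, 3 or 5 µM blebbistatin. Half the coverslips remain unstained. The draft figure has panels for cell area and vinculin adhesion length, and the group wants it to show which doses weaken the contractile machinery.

Those panels would probably be flat even if traction had halved, because a little myosin activity seems enough to build structures of normal size. I need to see how tightly the structures are packed.

For adhesions, I will use Alexa Fluor 647 STORM of vinculin, followed by DBSCAN. I will start with 17 nm and 15 points, check against control precision and background, then freeze the parameters. Weakened cells should have larger nanoclusters with fewer localisations per unit cluster area.

Other coverslips will go to STED at 20 nm per pixel. From phalloidin profiles across bundles, I will calculate background-subtracted integrated intensity over full width at half maximum. I will also take median myosin IIA cluster intensity per cell at a fixed threshold. I expect both to drop.

Each volunteer's set needs shared staining, acquisition settings and blinking correction. I will pick about 30 cells per condition blind and compare within donors, keeping length and area as controls. Support for these readouts is thin, so I want a pilot and a micropost force check.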